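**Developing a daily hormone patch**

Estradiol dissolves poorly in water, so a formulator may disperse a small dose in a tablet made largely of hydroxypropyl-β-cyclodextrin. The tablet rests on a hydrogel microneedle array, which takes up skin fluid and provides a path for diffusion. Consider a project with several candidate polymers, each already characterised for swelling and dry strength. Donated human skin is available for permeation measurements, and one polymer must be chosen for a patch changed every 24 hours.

The polymer and tablet must be selected together. As the tablet dissolves, it bathes the needles in concentrated excipient, a condition that dry testing never reproduces. Gantrez S-97/PEG containing sodium carbonate can insert well and still leave tips behind after a day beneath a cyclodextrin-rich tablet. Its much greater swelling than PVA/PVP is also no promise of better delivery.

1. Prepare PVA/PVP as the first candidate, because it is more likely to survive. Combine, by weight in water, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid. Cast and dry the arrays, then heat them for three hours at 130 °C.
2. Insert each candidate into skin, add the intended tablet and leave it for the entire wear period.
3. Set up parallel controls in which glucose takes the place of cyclodextrin. Glucose is similar to its building blocks but cannot form inclusion complexes, which helps distinguish an excipient effect from ordinary swelling or removal damage.
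4. Inspect the withdrawn array and its skin site under magnification before any cleaning. Check filled pores against truncated needles before recording their contents as drug.
5. Express tip loss in each replicate as 100 × needles missing tips / needles originally present.
6. Require intact removal, and only then rank by permeation. Damage peculiar to cyclodextrin suggests an incompatible hydrogel, which should be replaced. Damage shared by the controls directs attention to curing, swelling or handling.

Omitting the cyclodextrin is a poor remedy, since delivery of a sparingly soluble drug may then become undetectable.

This guidance rests on sparse, qualitative evidence in porcine skin. The mechanism is unproven, and neither the onset nor the extent of breakage is known. Use the procedure to confirm the choice in human skin, and repeat it for lower loads, other cyclodextrins, carbonate-free gels or shorter wear. Dissolving needles are exempt, as they are meant to remain behind.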